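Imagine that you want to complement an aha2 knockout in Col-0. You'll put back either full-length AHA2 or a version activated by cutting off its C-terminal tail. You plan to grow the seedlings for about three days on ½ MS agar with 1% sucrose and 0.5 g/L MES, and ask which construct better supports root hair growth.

Now, if the truncated version gave short hairs, you'd be tempted to call it defective. But think about where its protons go. They enter agar with very little buffer, the pH falls, and low pH shortens hairs. Young Col-0 seedlings with truncated AHA2 have shorter hairs than wild type on these plates. Raise MES to 10 mM and they have longer ones. A working pump can look like a failed construct.

So pour both media, start them at pH 5.7, and give them the same potassium. On each, grow wild type, the knockout and both complemented lines, since you need to see how your own constructs respond. Measure hairs that have reached their final length, with every seedling the same age. Then test for an interaction between genotype and buffer, taking seedlings or plates as your sample size.

An unchanged deficit sends you to a pH microelectrode to verify buffering at the root, and then to other causes. If the deficit fades or becomes an advantage, show both media and conclude that complementation depends on buffering.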